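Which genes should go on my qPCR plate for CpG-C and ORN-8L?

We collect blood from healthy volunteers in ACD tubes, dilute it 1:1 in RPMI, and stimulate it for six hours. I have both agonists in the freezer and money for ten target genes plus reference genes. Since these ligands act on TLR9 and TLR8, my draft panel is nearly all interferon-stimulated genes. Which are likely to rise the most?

Possibly none of them. Under your conditions, expect both agonists to induce mainly IL-1/NF-κB genes, with a weak or absent interferon signature. Receptor biology and PBMC data overpredict interferon here, because ligand chemistry and sample matrix also matter. Both of your agonists are oligonucleotides, whereas the small molecules R837 and R848 do induce interferon genes in such blood.

Spend six targets on IL1B, IL1A, IL6, TNF, CCL3, and NFKBIA, and four on IFIT1, ISG15, MX1, and RSAD2. For each set separately, calculate the percentage of genes induced at least twofold over the same donor's unstimulated well. Add R848 to show that the blood can produce interferon and recombinant IFN-α to show that it can respond.

The evidence is limited and labs report mixed results, so first titrate both oligonucleotides in blood and PBMCs from the same volunteers. If interferon appears only in PBMCs while the blood controls work, suspect the matrix. Exclude endotoxin before crediting either oligonucleotide with the inflammation.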